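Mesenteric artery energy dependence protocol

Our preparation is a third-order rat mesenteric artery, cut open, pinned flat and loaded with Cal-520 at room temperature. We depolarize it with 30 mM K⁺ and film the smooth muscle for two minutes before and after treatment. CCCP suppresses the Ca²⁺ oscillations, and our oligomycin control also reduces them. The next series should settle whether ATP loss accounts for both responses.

1. Add a 10 µM MitoTEMPO arm to every treatment: vehicle, 1 µM CCCP, and 1 µM oligomycin for 20 minutes. This mitochondrial antioxidant is needed because synthase blockade can raise reactive oxygen species (ROS), which themselves dampen oscillations. Two effective drugs therefore need not share a cause.
2. Image total ROS as well as superoxide, which alone can give a false negative. Validate the signals with pyocyanin (positive) and N-acetylcysteine (negative).
3. Use TMRE to establish that mitochondrial depolarization is specific to CCCP.
4. Divide F/F₀ by an asymmetric least squares baseline so that sustained influx does not distort spike measurements.
5. Score each rat as 1 − after/before. Compare unpaired antioxidant and control arms by Welch's test, since rescue is the difference between them.
6. Treat selective protection against oligomycin as evidence that ROS contribute. Continued spiking under synthase blockade argues against a need for mitochondrial ATP synthesis. Assign leftover inhibition to ATP only after confirming ROS suppression and measuring ATP.

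Not every laboratory sees this behaviour, so check it on your own rig.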